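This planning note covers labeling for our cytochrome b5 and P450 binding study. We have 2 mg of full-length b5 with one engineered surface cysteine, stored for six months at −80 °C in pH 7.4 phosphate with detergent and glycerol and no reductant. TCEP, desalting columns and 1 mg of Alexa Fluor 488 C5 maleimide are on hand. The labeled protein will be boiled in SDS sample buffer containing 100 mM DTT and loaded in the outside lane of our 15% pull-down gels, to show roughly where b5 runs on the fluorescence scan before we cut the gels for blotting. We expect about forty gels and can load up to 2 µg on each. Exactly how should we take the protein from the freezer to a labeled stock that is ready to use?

The usual sequence of reducing, desalting, labeling and desalting again is meant to give clean, fully labeled protein. You need only a visible band, so each step has to justify itself.

Could storage have oxidized too much cysteine? Some may be disulfide, but even 1% labeling of a 2 µg load gives 20 ng of labeled b5, which a fluorescence scanner should readily detect. Unlabeled dimer will become monomer in your sample buffer. Near-total oxidation at −80 °C is unlikely, so TCEP, which can itself consume maleimide, offers little.

Would leftover dye interfere? Once quenched, it should run near the front, well below b5 on a 15% gel. Could boiling in DTT remove the label? The linkage is a thioether, and any loss during brief heating should be minor. The small mobility shift is also acceptable for a rough marker.

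I would therefore label directly, without TCEP or columns. Forty gels at 2 µg need 80 µg, so thaw the protein on ice and take 200 µg in its storage buffer. At about 17 kDa, that is 200 ÷ 17 ≈ 12 nmol. Dissolve the dye in 140 µL of dry DMSO, giving 1,000 µg ÷ 720 µg/µmol ÷ 0.14 mL ≈ 10 mM. Add 2.5 µL, or 2.5 × 10 = 25 nmol, keeping DMSO below about 5%.

Leave it for two hours at room temperature in the dark. Add your DTT sample buffer to quench, bringing the volume to 1 mL at working strength, so that 10 µL contains 2 µg. Freeze single-use aliquots protected from light, and boil each just before loading.

I am very confident this will give a usable marker. As the one precaution, scan 2, 0.2 and 0.02 µg on a first gel and adopt the lowest clear load, which also limits spillover into your pull-down lanes.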